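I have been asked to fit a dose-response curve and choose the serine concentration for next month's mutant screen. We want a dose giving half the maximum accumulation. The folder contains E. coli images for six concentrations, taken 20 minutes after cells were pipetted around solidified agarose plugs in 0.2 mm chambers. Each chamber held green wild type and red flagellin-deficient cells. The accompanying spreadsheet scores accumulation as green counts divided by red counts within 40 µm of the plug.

A quick fit to that spreadsheet could give a hugely inflated maximum and a midpoint decided by a few stray red cells. We would then run the whole screen at the wrong dose.

My concern is that non-swimmers can be almost absent beside a plug, probably because loading leaves a still, cell-free layer there. Using t = w²/(2D), a layer of, say, 40 µm takes them over an hour to cross at D = 0.2 µm²/s. Swimmers, at a few hundred µm²/s, take seconds. My denominator may come from liquid the red cells never reached.

First I will trace the actual gel outline, recount each color in 10 µm bands following it, and divide the densities by their far-field plateaus. I expect red to rise from almost nothing and then level off. Its half-plateau distance will be my gap estimate.

The essential addition is a baseline that swims. I will request wild type with buffer plugs, plus a motile tsr mutant at each dose, which also covers serine consumption. Both should show little accumulation. I need about four plugs per condition, imaged on opposite sides at 20 minutes.

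For each dose, I will calculate E as the normalized wild-type density within 40 µm divided by the corresponding mutant value, then cross-check using the buffer control. I will fit E − 1 against concentration and choose the dose on the rising part that gives half the maximum.

The layer is only a proposed explanation, with no established width, so I also want red cells and inert cell-sized beads loaded around a blank plug. Both should leave an immediate gap that green cells enter. If green cells are excluded, I will look for a gel skirt or an error in my outline. A growing gap would send me looking for flow.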